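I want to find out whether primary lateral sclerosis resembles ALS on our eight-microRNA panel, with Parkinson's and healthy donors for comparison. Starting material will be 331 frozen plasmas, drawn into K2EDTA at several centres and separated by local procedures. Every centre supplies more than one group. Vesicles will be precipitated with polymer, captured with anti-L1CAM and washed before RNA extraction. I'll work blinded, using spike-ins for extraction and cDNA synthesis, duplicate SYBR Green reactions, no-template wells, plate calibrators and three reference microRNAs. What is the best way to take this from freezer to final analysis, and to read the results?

Let's start with what happened before freezing, because spike-ins and calibrators can't see that. Burst red cells release abundant microRNAs, notably miR-451a and miR-16, and polymer can bring them down. Capture and washing should remove much of this, though not all. To create a false disease pattern, the remainder would have to affect our targets or references and also differ by group within centres. Occasional outliers are likelier than that, but we should check, especially if either microRNA is among our eleven.

Next, local spins leave different numbers of platelets, which fragment on freezing. That could shift levels appreciably between sites. Since every centre supplies several groups, we can estimate those shifts, provided the overlaps connect all four groups and each site handled its groups alike.

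Then there is what we capture. Much plasma L1CAM is soluble, and it isn't exclusive to neurons. That limits claims about origin, but we can still compare the same fraction across diagnoses.

So we can go ahead. We record processing and storage histories, and balance diagnosis and centre across extraction batches and plates. We thaw once, clear debris identically, and measure haemolysis by absorbance at 414 nm on the starting plasma, allowing for lipaemia. Before unblinding, we fix rules for haemolysis, spike-in recovery, duplicate agreement, melt curves and non-detects. We confirm that the references don't track haemolysis, calibrate the plates, and subtract the mean reference Cq from each target.

We then check reference stability across groups and model each normalized value on diagnosis, centre, age, sex and batch, correcting for eight targets and repeating without haemolysed samples. ALS should first separate from healthy donors. If PLS shifts the same way, and the PLS versus ALS intervals fall within a preset equivalence margin, we can say they resemble each other on this panel. A nonsignificant difference alone is inconclusive, and if Parkinson's shifts too, the pattern isn't specific to motor neuron disease.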